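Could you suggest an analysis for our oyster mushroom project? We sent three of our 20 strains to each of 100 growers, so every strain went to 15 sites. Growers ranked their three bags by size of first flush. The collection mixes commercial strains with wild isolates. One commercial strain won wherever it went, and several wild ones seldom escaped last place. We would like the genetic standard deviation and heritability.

Your strain order is probably sound, but the usual calculation is likely to understate the spread. Ranks measure gaps through upsets, so your unbeaten strain has no finite estimate and the habitual losers have enormous variances. Weighting then all but erases both extremes.

1. Fit a Thurstonian model with normal errors, residual variance one and one reference mean at zero.
2. Convert the covariances to quasi-variances q and plot these against the means. Exploding tails signal trouble even if the fit converges.
3. Keep the extreme strains and recruit more growers. This matters most. Around 30 sites per strain generally serve when genetic SD is less than double residual SD, but beyond that you may need over 100. If you cannot expand, publish just the order.
4. With adequate replication, fit random strain effects by REML with weights 1/q. Heritability is 1 − v/(2 × genetic variance), where v is the mean prediction error variance of strain differences.
5. Simulate your design through both stages, including true SDs above your estimate. The replication guides rest on limited simulations, and there is no general correction factor.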